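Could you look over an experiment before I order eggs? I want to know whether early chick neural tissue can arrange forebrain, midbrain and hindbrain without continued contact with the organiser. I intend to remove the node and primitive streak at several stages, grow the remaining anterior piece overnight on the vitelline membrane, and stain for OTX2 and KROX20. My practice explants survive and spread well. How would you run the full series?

The most important change is to close the wound and confine each explant tightly. Your cut splits the neural plate. Given an open slot and room to spread, the halves fold independently, grow forwards, collide and protrude backwards into the gap. OTX2 then often lies behind KROX20 for mechanical reasons, which would tell you nothing about the organiser.

1. Set up filter-paper (EC) cultures. Favour HH4 to HH6, since younger explants may lack KROX20 altogether.
2. Cut just ahead of the node and any emerging axial mesendoderm, back along both sides of the streak past the prospective neural plate, then diagonally outwards and backwards through the area opaca.
3. Remove the excised tissue, and clear yolk and saline from the explant and nearby membrane.
4. Push the sides together with an eyelash knife until they touch along the midline.
5. With a soldering iron at about 250°C, burn small spots in the membrane all around the explant, close to its edge. A distant or partial barrier lets the extraembryonic tissue expand.
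6. Confirm that the edges still touch, record the orientation and incubate for about 24 hours.
7. Stain for OTX2, KROX20 and CHORDIN, and analyse CHORDIN-positive explants separately. Expect node tissue in nearly half of those cut at HH2-3, and a fifth to a quarter at HH3+ to HH4.

Include stage-matched explants that retain the node, and tightly confined intact embryos, which should pattern normally. Closed explants should heal, with OTX2 in front, although they will still lack ventral markers.

This remedy rests on example movies and stains, and neither half has been tested alone, so use both. Pilot a burn distance that holds the slot shut without scorching, and use time-lapse imaging to investigate reversals. Normal order in CHORDIN-negative explants would show only that coarse patterning can proceed without the node after excision.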